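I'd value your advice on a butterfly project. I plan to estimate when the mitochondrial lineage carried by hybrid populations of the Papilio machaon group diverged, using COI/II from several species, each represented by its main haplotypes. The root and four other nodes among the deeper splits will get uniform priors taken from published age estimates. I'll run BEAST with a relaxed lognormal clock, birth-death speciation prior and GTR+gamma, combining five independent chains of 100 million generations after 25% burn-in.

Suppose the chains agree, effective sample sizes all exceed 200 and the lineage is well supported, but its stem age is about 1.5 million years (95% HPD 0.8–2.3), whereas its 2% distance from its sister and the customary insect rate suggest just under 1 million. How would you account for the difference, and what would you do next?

BEAST estimates the substitution rate from your calibrations and carries their uncertainty into each node age. The customary rate, about 2.3% pairwise divergence per million years, is a borrowed average that varies among genes and lineages. Dividing 2% by it gives roughly 0.9 million years, with considerable error of its own.

Could the birth-death prior be setting the age instead? It matters most with few calibrations, uninformative sequences or dense sampling within species. You have five calibrated nodes, only the main haplotypes and probably dozens of substitutions separating these sisters. It may nudge the estimate, but is unlikely to dictate it.

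So there is no real conflict to explain, since 0.9 lies within your interval of 0.8–2.3. Your central estimate implies roughly 1.3% divergence per million years, which is reasonable for COI/II, and correcting for multiple hits raises the distance slightly. Report 1.5 million years with its HPD and calibration sources, noting that the conventional estimate is compatible. Describe it as the mitochondrial split, which need not coincide with hybridisation.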